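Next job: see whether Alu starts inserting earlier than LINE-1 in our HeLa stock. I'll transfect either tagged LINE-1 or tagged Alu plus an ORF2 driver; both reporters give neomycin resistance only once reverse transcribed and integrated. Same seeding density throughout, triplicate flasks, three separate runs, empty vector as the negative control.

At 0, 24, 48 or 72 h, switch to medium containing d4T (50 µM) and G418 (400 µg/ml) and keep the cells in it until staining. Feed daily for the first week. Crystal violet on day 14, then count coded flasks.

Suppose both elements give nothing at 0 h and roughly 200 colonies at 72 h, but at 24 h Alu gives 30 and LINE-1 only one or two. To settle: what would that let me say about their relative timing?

The neo reporter assay was developed for LINE-1 in cultured cells such as HeLa. Using it as a clock relies on the RNA losing its intron, on d4T stopping the reverse transcriptase, and on a finished insertion expressing neo. Tagged Alu meets those conditions provided it carries the usual self-splicing cassette, since its Pol III transcript is not handled by the spliceosome. It uses the same ORF2 enzyme, so drug sensitivity should be comparable. Your blank 0 h flasks and productive 72 h flasks would show that both the block and the reporters work.

Two weeks in 50 µM d4T could slow growth and cost you colonies. To create this pattern, though, it would have to remove LINE-1 colonies roughly fifteen to thirty times more effectively than Alu colonies at 24 h, while leaving them equal at 72 h. The cells and drug exposure are matched at each time point, and 200 colonies grow after nearly as long in the drug. Toxicity could trim both counts, but such a selective effect is implausible.

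Alu might also appear earlier simply because it is more efficient and crosses the detection limit first. The matched 72 h yields argue against that. By 24 h, Alu has reached about 15% of its 72 h count and LINE-1 only 0.5 to 1%, so the curves differ in shape.

You could therefore say that tagged Alu starts producing selectable insertions earlier than tagged LINE-1 in your HeLa stock. Alu is well under way within 24 h, whereas almost all LINE-1 events come later. The 48 h counts will help size the lag, and points at 12, 18 and 36 h would sharpen it. Keep the claim to these constructs, with Alu supplied by an ORF2 driver, because the timing covers everything from plasmid expression to insertion and does not identify which step is faster.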